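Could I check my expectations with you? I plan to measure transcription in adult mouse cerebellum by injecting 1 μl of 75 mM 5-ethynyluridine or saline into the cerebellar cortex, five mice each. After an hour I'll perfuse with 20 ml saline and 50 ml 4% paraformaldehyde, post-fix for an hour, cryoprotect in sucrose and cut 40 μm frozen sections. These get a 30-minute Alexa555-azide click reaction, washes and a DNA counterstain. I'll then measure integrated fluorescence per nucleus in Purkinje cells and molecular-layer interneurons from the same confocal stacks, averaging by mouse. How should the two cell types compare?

Integrated nuclear fluorescence reports the total EU retained in a nucleus, so the first question is whether that EU is in RNA. Saline controls cannot distinguish incorporated from trapped label. However, free EU and its nucleotides are small, soluble and lack the primary amines that formaldehyde crosslinks efficiently. Perfusion, sucrose incubation and section washes should remove nearly all of them. Retention would have to rival the RNA signal to distort the comparison, which is unlikely. Bright nucleoli would further support incorporation.

Purkinje nuclei are also large enough to be cut at section surfaces or stack boundaries, which would understate their totals. This could narrow the difference but is unlikely to erase a severalfold gap, and measuring only complete nuclei avoids it.

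Purkinje cells should therefore show clearly higher integrated fluorescence than neighbouring molecular-layer interneurons, roughly severalfold, consistent with their large, euchromatic nuclei and very active nucleoli. Interneurons should be labelled more weakly, while nuclei in saline-injected mice remain near background. The result can reasonably be read as more RNA synthesis per Purkinje nucleus, including a substantial ribosomal contribution. The difference in mean pixel intensity will be smaller because the Purkinje signal occupies a larger volume.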